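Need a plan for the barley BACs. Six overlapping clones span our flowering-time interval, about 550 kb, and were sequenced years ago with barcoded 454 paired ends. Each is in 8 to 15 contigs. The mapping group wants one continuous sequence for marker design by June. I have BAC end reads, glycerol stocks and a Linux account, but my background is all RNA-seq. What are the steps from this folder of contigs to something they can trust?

I'd resequence the six clones with long reads. Barley is full of retrotransposons that 454 data rarely resolve, and resequencing is usually cheaper than weeks of manual finishing.

Streak the stocks on the appropriate antibiotic, usually 12.5 µg/ml chloramphenicol, and confirm colonies by PCR. Prepare DNA with a large-construct kit, avoiding vortexing, and send each clone separately to a Nanopore or PacBio service that accepts BACs. Aim for about 100x.

Remove E. coli reads and assemble each clone with Flye, unless the provider does it. Expect one circle each. Cut out the vector, confirm the insert ends against your BAC end reads, then find overlaps with minimap2 and merge. Overlaps should be virtually identical.

To validate, map the long reads and 454 pairs back, looking for even depth and no clustered clipping. Don't use 454 to correct homopolymers. Check marker order and make a dot plot against Morex V3, allowing for cultivar differences. If one clone shows a deletion, try another colony.

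If resequencing isn't possible, order the existing contigs against the closest barley assembly with RagTag, check with the pairs, and leave gaps as Ns. Either way, the mappers can start now on your low-copy contig sequence, provided they check primers against the whole genome.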